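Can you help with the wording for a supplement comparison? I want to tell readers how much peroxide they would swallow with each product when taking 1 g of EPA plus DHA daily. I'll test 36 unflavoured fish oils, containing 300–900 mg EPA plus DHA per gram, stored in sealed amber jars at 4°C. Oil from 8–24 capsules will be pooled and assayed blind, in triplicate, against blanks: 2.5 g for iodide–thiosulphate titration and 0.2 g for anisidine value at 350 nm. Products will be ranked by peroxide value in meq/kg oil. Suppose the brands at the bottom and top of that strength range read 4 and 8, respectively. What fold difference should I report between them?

The obvious reading is that the concentrated brand has twice as much peroxide, at 8 against 4 meq/kg. That is correct per kilogram of oil, but your readers are taking a fixed amount of EPA plus DHA, and the two brands need very different amounts of oil to supply it.

At 300 mg/g, a 1 g dose requires 3.33 g of oil. Since 4 meq/kg is 4 microequivalents per gram, that delivers about 13.3 microequivalents of peroxide. At 900 mg/g, the dose requires only 1.11 g of oil, which at 8 microequivalents per gram delivers about 8.9. The threefold difference in oil swallowed outweighs the twofold difference in peroxide value and reverses the order.

For all 36 products, divide the peroxide value by the grams of EPA plus DHA per gram of oil, and rank on that figure. Keep meq/kg for comparison with oil quality limits.

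The difference to report is 1.5-fold, with the weaker oil higher: “For the same daily 1 g of EPA plus DHA, the lower-strength product delivers about 50% more peroxide, roughly 13 versus 9 microequivalents.”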